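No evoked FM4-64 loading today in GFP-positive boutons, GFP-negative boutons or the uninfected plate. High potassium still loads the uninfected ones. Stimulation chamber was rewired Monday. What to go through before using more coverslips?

The rewired chamber probably isn't delivering enough current. Potassium loading shows that the dye and vesicle recycling work, and failure in the uninfected plate argues against the virus.

With the stimulator disconnected, I'll check continuity from each lead to its platinum wire, and look for a short between the wires or grease or glue covering them. Next come the trigger cable and the isolator's battery, output switch and range, any of which could have been disturbed on Monday.

Then I'll fill the chamber with saline to the usual depth and run a train, measuring across a 10 ohm series resistor with a differential probe or battery-powered scope. Voltage at the stimulator alone won't prove that current flows. The field should be roughly 10 V/cm with 1 ms pulses, with both wires submerged, close to the glass and at their old spacing.

Once that passes, I'll use one uninfected coverslip, ideally with Fluo-4, to find the response threshold, then set the output comfortably above it and try loading with 600 pulses at 10 Hz. If current flows but the cells stay silent, I'll make fresh saline and flush the lines, since leftover TTX would also spare potassium loading.

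If the repair drags on, I can borrow a chamber, or use potassium for comparisons that don't depend on action potentials.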